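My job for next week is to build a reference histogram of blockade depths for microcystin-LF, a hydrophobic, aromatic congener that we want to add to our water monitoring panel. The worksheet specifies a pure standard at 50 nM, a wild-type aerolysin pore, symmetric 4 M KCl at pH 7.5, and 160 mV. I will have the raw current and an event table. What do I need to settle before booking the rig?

The usual approach is to load a standard at the worksheet concentration and histogram the events, and its flaw is that one concentration doesn't suit every microcystin. At 50 nM, MC-LY and MC-LW give two-level blockades that often fail to return to open current, so they need 25 nM or less. MC-LR does the same at 2 µM. With any of those loadings, I would have to dilute.

My standard, though, is MC-LF, and it gives usable events at 50 nM. Having an aromatic residue is not enough to put it with MC-LY and MC-LW. The cause of the two levels is unsettled, but my choice doesn't depend on it.

The voltage is suitable too. At 100 mV, MC-LF events are too long and infrequent for a reliable histogram. The evidence for that is qualitative, and 160 mV is a working value that may not be the optimum, but it does distinguish this congener by depth.

That leaves an ordinary procedure.

1. I will fill both chambers with 4 M KCl at pH 7.5, obtain a single pore and note its open current at 160 mV.
2. I will add MC-LF to a final concentration of 50 nM.
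3. I will read the raw trace, as for any run, looking for blockades that hold one level and return to baseline.
4. If events are few but clean and clear promptly, I will try recording longer. A low count alone doesn't indicate overload, and it is no reason to top up the chamber.
5. I will calculate each fractional depth as the open current minus the blocked current, all divided by the open current.
6. I will plot the histogram and file it with the salt, voltage and concentration, so that later samples are compared under matching conditions.

The worksheet needs no change. I am booking the rig for 50 nM at 160 mV.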